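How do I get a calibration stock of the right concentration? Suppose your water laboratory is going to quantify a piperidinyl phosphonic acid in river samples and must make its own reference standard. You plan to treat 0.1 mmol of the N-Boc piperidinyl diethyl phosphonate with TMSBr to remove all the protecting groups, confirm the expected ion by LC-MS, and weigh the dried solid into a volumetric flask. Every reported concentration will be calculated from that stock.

The piperidine nitrogen loses its Boc group in the same pot in which the ethyl esters are cleaved. Expect N-alkylation under those conditions. Finding the correct ion does not exclude it, and any N-ethyl material weighed as standard leaves the stock weaker than its label, so the river results read high.

Prevent it by adding 3-mercaptopropyl silica and triethylamine before the TMSBr.

1. Put the precursor and 3.5 equivalents of the silica (about 290 mg at 1.2 mmol/g) under high vacuum for 30 minutes or more.
2. Make a stirrable slurry in dry acetonitrile and mix in 6.0 equivalents of triethylamine for 5 minutes at room temperature.
3. Introduce 5.0 equivalents of TMSBr in acetonitrile, drop by drop, at 0 °C.
4. Continue at room temperature until deprotection is complete, which takes 12–48 hours.
5. Choose a workup that suits the product. You can try removing the silica, evaporating, hydrolyzing with aqueous methanol and desalting by reversed-phase chromatography.
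6. For easier dissolution in water, treat with 0.1 M aqueous HCl and lyophilize.

Budget extra precursor, as you may recover only about a fifth of the theoretical amount.

Experience with this remedy comes from piperidin-2-yl compounds with sulfur-heterocycle amides, so first deprotect a few milligrams of yours with and without the additives. Quench both and look 28 mass units above the target. If the plain sample has no such peak, omit the additives. If it alone has one, use them. If both have one, desalt the treated sample to remove triethylammonium signals and record a proton NMR, since the monoethyl ester shares that mass. Answer O-ethyl signals with more time or TMSBr, and N-ethyl signals by trying more thiol silica.

Make the batch under the conditions that come out clean, determine its content by quantitative NMR, and calculate the stock concentration from that value.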